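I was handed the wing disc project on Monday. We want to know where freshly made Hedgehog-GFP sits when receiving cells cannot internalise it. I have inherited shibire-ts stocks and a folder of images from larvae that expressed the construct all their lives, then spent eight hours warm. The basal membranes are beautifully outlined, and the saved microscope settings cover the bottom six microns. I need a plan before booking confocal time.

Can I reuse those settings? Those discs already held a gradient when uptake stopped, so the outlines could be relocated old protein or an effect of total dose. Hedgehog induced together with the block should form puncta, mostly towards the apical side with some basolateral, and no basal buildup. The bottom six microns would miss much of it.

So I need to change the expression history first.

1. I'll add Gal80ts and give producing cells wild-type Dynamin and a red marker. Moving larvae from 18°C to 32°C will then start expression and the block together. I'll fix at 8 and 24 hours, alongside uninduced, unblocked and constitutive controls. Dissection must be quick, since cooling could partly release the block.
2. I'll take full-depth stacks at 0.5 µm spacing, lumen included, and choose display planes from XZ views. I must watch for expression in the overlying peripodial cells.
3. I'll set intensity and volume thresholds so that uninduced discs yield few particles, starting at 0.03 µm³. If we add the cholesterol-free form, its apical and luminal signal will be too continuous to count.
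4. I'll measure each particle's shortest 3D distance to the source and divide binned counts by that disc's total before averaging. I'll compare per-disc medians, 90th percentiles and fractions within the roughly 8 µm high-Patched stripe. The block may stretch the tail a few microns while barely moving the median.
5. I'll score puncta against phalloidin and Patched in orthogonal views, since a dot need not be an endosome. With a good block, nearly all should be at surfaces, with no cytoplasmic Patched-positive ones.

If continuous basal outlines return, I'll check for leakage before the shift. The apical bias is qualitative and the evidence thin, so I'll inspect every disc. Our protein is tagged and Gal4-driven, and fixation can destroy basal protrusions, so I'll report location without claiming a route.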